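This guidance is for measuring ring positioning and septation in fission yeast mutants that carry fluorescently tagged cytokinesis proteins. Sharing a tag between mutant and control does not guarantee that its effect cancels. In Schizosaccharomyces pombe lacking the paxillin Pxl1, integrated, N-terminally tagged GFP-Bgs1 partially suppresses ring sliding and septation defects, making the mutant look milder. With untagged Bgs1, expect roughly a third of pxl1Δ septa to lie more than 10% of cell length off center, against essentially none in wild type. With GFP-Bgs1, misplacement is reduced, though some rings still slide.

Rings lacking Pxl1 slide until the septum becomes visible, and the primary septum made by Bgs1 probably helps anchor them. The cause of the suppression is unknown. The tag might make Bgs1 more stable or active, or the rescue might come from altered expression of the integrated copy or from strain background.

Take the size of pxl1Δ defects from strains with untagged Bgs1, and compare any tagged mutant against them. If only GFP-Bgs1 data exist, name the background and report the effect as a probable underestimate.

One way to score cells without a fusion protein is to stain early log-phase cultures with Calcofluor White at 50 μg/ml. Measure cell length L and the distance d from the septum to the nearest tip. Percent offset is 100 × (L/2 − d)/L. Report the fraction above 10%, and count singly septated and multiseptated cells separately. This gives only the final septum position. To see movement, one option is to film Rlc1-RFP with the spindle marker GFP-Atb2 every three minutes at 28°C, using 5 μg/ml Calcofluor White and leaving Bgs1 untagged.

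The direction of bias depends on the fusion and the mutant. GFP-Bgs1 can also partially rescue the shape and slow ring constriction of rng2ΔIQ cells, whereas Cdc15-GFP worsens septum misplacement when pxl1 is repressed. For other Bgs1 fusions, ring markers or mutants, include an untagged mutant whenever staining gives the readout, and run the following check before a costly imaging series.

Score septum offset and septation in wild type and mutant, each with and without the tag, across several independent isolates. If the difference between mutant and wild type is the same in both backgrounds within a narrow confidence interval, the tagged strains are acceptable for those two readouts. A match does not validate readouts that need the tag, such as Bgs1 arrival time, so name the background when reporting them.

By default, use GFP-Bgs1 to locate the protein and untagged Bgs1 to measure the defect.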